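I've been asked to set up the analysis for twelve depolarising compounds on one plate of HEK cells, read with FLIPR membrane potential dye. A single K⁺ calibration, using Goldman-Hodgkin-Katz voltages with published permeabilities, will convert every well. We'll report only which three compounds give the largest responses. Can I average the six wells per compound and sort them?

Those permeabilities are imposed, and a fit pushes errors in imposed values into its free parameter. Here that's the dye's apparent charge, z, normally near −0.7. Too much assumed Na⁺ permeability can drive its magnitude to 1 or more, shrinking every calculated response. A Nernst fit, good to about 10% at best, can instead fall well below 0.6 and inflate responses when K⁺ doesn't dominate.

For either to mislead me, though, my answer would have to depend on the scale, and we're reporting only an order. Every well's log fluorescence ratio gets multiplied by the same positive number. Even a twofold error leaves the same three compounds on top. I'll keep the planned calibration, average each set of six wells and sort.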